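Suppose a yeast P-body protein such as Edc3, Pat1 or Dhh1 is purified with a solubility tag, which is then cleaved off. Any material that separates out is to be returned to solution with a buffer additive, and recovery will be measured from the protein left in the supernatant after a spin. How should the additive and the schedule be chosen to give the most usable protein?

The supernatant holds whatever never condensed plus whatever the additive released. Release depends first on the pairing of protein and additive. Dhh1 condensates yield to NaCl, glycerol or arginine. Edc3 and Pat1 condensates yield to arginine but resist the other two, at least at the doses screened. A test of salt and glycerol alone can therefore make recoverable protein look lost, so arginine belongs beside them. Titrate it, because the amount needed differs between proteins.

Release also depends on age. For all three proteins, arginine is more potent one hour after condensation than at 24 hours. Aim for about an hour, although that is no known deadline.

Finally, usable protein must be both soluble and active, and a clear tube proves neither. Treat one-hour and 24-hour aliquots with buffer, NaCl, glycerol or an arginine series, matching pH and protein concentration. Image them, spin them, and check the supernatants by gel and activity assay. Give never-condensed protein the same additives to reveal assay inhibition.

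Use salt or glycerol if either recovers active protein. Otherwise, use the lowest arginine concentration that does, on the day of condensation.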